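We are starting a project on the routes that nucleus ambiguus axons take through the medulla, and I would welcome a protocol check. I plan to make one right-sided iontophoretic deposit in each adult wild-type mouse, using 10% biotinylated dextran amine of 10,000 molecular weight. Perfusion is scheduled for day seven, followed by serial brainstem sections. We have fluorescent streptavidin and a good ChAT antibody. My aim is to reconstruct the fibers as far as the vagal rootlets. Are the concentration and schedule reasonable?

Yes, both are conventional. The special dosing concern at this site arises with AAV, which has been reported to cause sudden toxicity two to three weeks after injection into the ventrolateral medulla. That is why viral reporters are diluted for this target. You are delivering a dextran with no virus, so keep it at 10%. Diluting it tenfold would just weaken the labeling.

1. Dissolve the tracer in sterile phosphate buffer and load a fine glass pipette. A small tip helps confine the deposit to this narrow nucleus.

2. Under your approved anesthesia and analgesia, level the skull and lower the pipette to your coordinates. Watch breathing throughout, as in any brainstem surgery.

3. Apply your rig's usual pulsed positive current. A few microamperes, seven seconds on and seven seconds off for about ten minutes, is a typical starting point. Wait several minutes before withdrawing to reduce labeling along the track.

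4. Provide normal postoperative care, checking weight, feeding, breathing and activity against your existing humane endpoints.

5. Perfuse on day seven with 4% paraformaldehyde. A week is ample for transport over this short distance. Remove the brain gently, because the rootlets tear easily.

6. Cryoprotect the tissue, cut serial sections and keep them in order. Stain with streptavidin and the ChAT antibody. Include tissue from an uninjected mouse to show the background from endogenous biotin.

7. Inspect each deposit before tracing. Accept those centered on ChAT-positive ambiguus neurons, and note any spread. Dextran is not selective for cell type, so neighboring reticular neurons may also contribute fibers.

8. Follow axons from double-labeled cell bodies through adjacent sections to their exit points.

Process the first couple of brains before operating on the remaining mice, so that you can correct the coordinates or deposit size if needed.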